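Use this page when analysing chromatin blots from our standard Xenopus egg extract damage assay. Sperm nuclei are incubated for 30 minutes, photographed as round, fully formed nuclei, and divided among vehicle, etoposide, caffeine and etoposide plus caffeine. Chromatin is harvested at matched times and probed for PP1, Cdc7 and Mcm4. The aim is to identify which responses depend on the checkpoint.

The natural first move is to compare etoposide lanes with and without caffeine, and here that is right.

1. Keep the schedule. Etoposide given with sperm traps topoisomerase II during decondensation, stunting nuclei and lowering Cdc7 independently of the checkpoint, which probably lets checkpoint-driven Mcm4 dephosphorylation prevail. These nuclei had already formed before treatment.
2. Read caffeine-reversible changes as checkpoint-dependent, because caffeine inhibits the checkpoint kinases. Mcm4 may stay shifted, since Cdc7 is normally in excess.
3. Confirm the pattern in another extract, as labs report differing outcomes.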